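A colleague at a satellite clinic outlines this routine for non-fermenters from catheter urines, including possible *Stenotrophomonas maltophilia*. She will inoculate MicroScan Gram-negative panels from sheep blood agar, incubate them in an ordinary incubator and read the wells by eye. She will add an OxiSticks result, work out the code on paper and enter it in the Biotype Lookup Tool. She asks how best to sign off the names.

The routine needs one more check before sign-off. A code worked out by hand contains the oxidase result just as an automated one does, so a positive can turn *S. maltophilia* into another non-fermenter however carefully the wells are read. Repeating the panel with the same entry would leave that problem in place.

For any positive isolate that might be this species, she should write out a second code with oxidase negative and look that up too. If two species emerge, she must not simply pick the more familiar one.

She should stock Bactident for these occasions, as some OxiSticks-positive *S. maltophilia* isolates are negative when rechecked with it. That probably reflects the products themselves, and using both on one fresh culture distinguishes this from an isolated slip. A coworker should read the pair blind, beside controls, at the prescribed times.

Both results belong on the worksheet. Two negatives let her use the negative code, treating a score of 85% or better as high probability. If either test is positive, she should refer the isolate for identification by a different method.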